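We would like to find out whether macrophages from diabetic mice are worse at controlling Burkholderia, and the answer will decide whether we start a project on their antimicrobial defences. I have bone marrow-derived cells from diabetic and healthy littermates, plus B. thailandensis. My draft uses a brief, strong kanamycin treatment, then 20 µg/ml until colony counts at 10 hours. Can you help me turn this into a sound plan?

Your project depends on measuring what the macrophages do unaided, so end the kanamycin exposure with the strong treatment. Leaving 20 µg/ml on mouse bone marrow-derived macrophages for seven hours lowers Burkholderia counts, though it is nearly harmless to the bacteria in medium. It even opens a gap between species that otherwise multiply alike. Whether diabetes alters that effect isn't established, but your draft would mix drug action with host control in both groups.

Give both sets of cells one bacterium per cell for an hour, followed by two hours of 500 µg/ml kanamycin, having checked that this clears your strain in your medium. Then wash thoroughly and replace with antibiotic-free medium. Lyse wells at 3 and 10 hours after infection, and calculate the late-to-early count ratio for each mouse.

Plate the supernatants at both times, because growth outside the cells could otherwise pass for poor control. Let the diabetic and healthy ratios from these drug-free cultures decide whether the project goes ahead.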